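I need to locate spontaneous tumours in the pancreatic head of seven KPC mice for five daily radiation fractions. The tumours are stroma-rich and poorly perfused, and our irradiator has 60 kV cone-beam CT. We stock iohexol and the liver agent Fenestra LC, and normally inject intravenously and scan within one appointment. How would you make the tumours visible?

A single appointment leaves little time for a target with a meagre supply. Whatever responds gradually will seem unresponsive under so tight a limit. Brain slices from aged rats, for instance, appear poor at weakening their synapses, but nearly catch up with younger ones given two more hours. Your tumours lag too, so same-visit scans would probably persuade you that neither agent works.

Intravenous iohexol does clear without enhancing them. Fenestra LC, however, accumulates and makes them patchily bright by 24 hours. Inject the supplier's dose the day before the first fraction, and contour the entire mass, dim patches included. Evidence is limited, so verify the first few against ultrasound. One dose can last six days, so check what remains before giving another.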